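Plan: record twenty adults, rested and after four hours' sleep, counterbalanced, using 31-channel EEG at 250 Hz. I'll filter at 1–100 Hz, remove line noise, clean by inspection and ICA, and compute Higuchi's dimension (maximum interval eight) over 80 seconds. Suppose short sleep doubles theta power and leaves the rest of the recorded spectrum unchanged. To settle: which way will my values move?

The values will go down after short sleep.

Higuchi's method measures how quickly the apparent length of a trace shrinks as it is sampled at wider intervals. A smooth curve gives a dimension near one, and white noise gives about two. At 250 Hz, intervals of one to eight samples span 4–32 ms. A theta cycle lasts 125–250 ms, so over these intervals theta is a fairly smooth slope. Doubling its power, about a 1.4-fold rise in amplitude, adds proportionally little to differences between adjacent samples and more to differences eight samples apart. Length then falls less steeply with interval, which means a lower dimension.

Could the algorithm's sensitivity to noise create or reverse the difference? That would require noise to differ between sessions, for example through extra high-frequency muscle activity when people are tired. Here the recorded spectrum outside theta is unchanged, and both sessions go through the same equipment, cleaning and settings. Shared noise affects the absolute values and the size of the drop, but it will not turn that drop into a rise. Each 80-second record also supplies 20,000 samples, ample for a stable estimate.

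I should expect a modest decrease in the paired comparison, clearest in channels where theta is strong relative to faster activity, reflecting the greater share of slow, smooth activity in the EEG.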